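When you assay purified Yarrowia lipolytica complex I with NADH and decylubiquinone, an inactive mutant can look active and resistant to piericidin A. The rate comes from the alternative NADH dehydrogenase NDH2, which can co-purify through nickel-affinity and size-exclusion chromatography. Carryover varies widely between preparations and occurs even in samples that look homogeneous on native gels. Reading a piericidin-insensitive NADH rate as residual, resistant complex I activity is therefore unsafe.

Use deamino-NADH (dNADH), even with purified enzyme. Complex I oxidizes both donors, whereas NDH2 uses dNADH poorly and is largely insensitive to piericidin. Switching donors largely removes the false rate, leaving a small background. A workable assay uses 0.5 µg/mL enzyme at 32 °C in 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin, 0.15% CHAPS and 200 µM decylubiquinone. Add 200 µM dNADH, with and without 1 µM piericidin A, and follow the absorbance difference between 340 and 380 nm (ε = 4.81 mM⁻¹ cm⁻¹). Judge mutant rates against inhibited wild type.

To look for NDH2, run 20 µg of enzyme on 10–20% SDS-PAGE and identify any extra band near 60 kDa by mass spectrometry. An absent band does not guarantee absent NDH2 activity.

In membrane assays, leave near-background rates unnormalized, because dividing by a mutant's low complex I content inflates the background. Report content separately, using dNADH-driven reduction of the nucleotide acceptor APAD+, which reports on the flavin site.

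To check a different system or a stubborn rate, assay mutant and wild type with both donors, each with and without piericidin. An insensitive rate seen only with NADH points to NDH2, while one that persists with dNADH above inhibited wild type calls for investigating true resistance or flavin-site side reactions.

The carryover is known from detergent-solubilized Yarrowia enzyme purified with asolectin and CHAPS in the affinity buffer, including wild type and the NDUFS2 mutants R121M and R121K, altered beside iron–sulfur cluster N2. Both mutants give the misleading rate, and its loss with dNADH is established for purified R121M. Carryover is not inevitable, and NADH assays of NDH2-free preparations remain valid. Mammals lack NDH2, but for other organisms that have it, and for other protocols, treat carryover as possible until checked.

By default, measure Yarrowia complex I activity with dNADH, with and without piericidin A, and report near-background rates without normalizing them to enzyme content.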